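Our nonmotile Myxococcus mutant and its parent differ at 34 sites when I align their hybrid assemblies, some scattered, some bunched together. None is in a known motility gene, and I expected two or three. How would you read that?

Most of those 34 are probably assembly errors, since the comparison adds together the mistakes in both genomes. I'd consider these explanations in order:

1. Repeat or polishing errors often produce clusters, especially with Unicycler, which can blend repeat copies. Scattered homopolymer indels suggest leftover nanopore errors. Reassembling with Autocycler or Flye, followed by Medaka, Polypolish and Pypolca in careful mode, should remove most. With good R9.4.1 and Illumina coverage, you can instead run Medaka then NextPolish on existing Unicycler assemblies. Medaka can repair repeats, but adds indels that NextPolish must remove before you compare.
2. The sequenced parent may have diverged from the stock that produced the mutant. If so, sequence the immediate ancestor.
3. The changes may be real if you used UV or chemical mutagenesis, or the mutant has a mutS or mutL defect.

The quickest test is to run breseq on both short-read sets against the annotated parent assembly. Real mutations appear in nearly all mutant reads and essentially no parent reads. Calls shared by both indicate parent assembly errors, while differences supported by neither suggest mutant assembly errors. Within repeats, inspect long reads anchored in unique flanking sequence.

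Check new junctions and missing coverage too, because a SNP list can miss an insertion sequence or deletion, particularly around mglA. Confirm survivors by Sanger sequencing, then complement or reconstruct them. Comparing spreading on 0.3% and 1.5% agar will help you prioritize by showing whether social motility, adventurous motility or both are lost.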